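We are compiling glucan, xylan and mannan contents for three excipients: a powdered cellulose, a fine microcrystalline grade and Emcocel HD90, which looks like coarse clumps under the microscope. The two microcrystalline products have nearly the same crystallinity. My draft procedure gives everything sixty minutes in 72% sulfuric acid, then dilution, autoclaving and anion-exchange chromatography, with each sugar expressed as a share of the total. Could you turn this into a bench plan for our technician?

The most important change is to mill the HD90 and swell it for four hours. Sixty minutes usually serves fine celluloses, but it can leave this kind of agglomerated material partly undissolved, probably because acid is slow to penetrate it. Similar crystallinity offers no assurance. Glucan would come out low, and reporting shares of the total would disguise the loss as extra hemicellulose.

1. Ball-mill the HD90 to break up the clumps, and dry all three powders.
2. Weigh about 5 mg per tube, recording the exact mass. Prepare one-hour triplicates of every product, plus four-hour triplicates of the HD90 and of the fine grade as a control.
3. Add 50 µL of 72% (w/w) sulfuric acid and mix until no dry powder remains.
4. Hold at room temperature for the assigned time, mixing now and then. Do not substitute a 30 °C bath, where four hours may harm the sugars.
5. Carefully add 1.45 mL of water. Autoclave for one hour at 121 °C together with sugar recovery standards.
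6. Centrifuge, record any pellet, and analyse the supernatant.
7. Calculate polymer content (%) as 100 × C × V × D × A ÷ (m × R). Here C is the sugar concentration in mg/mL, V the hydrolysate volume in mL, D any further dilution factor, m the dry mass in mg, and R the standard's fractional recovery. A is 0.90 for glucose and mannose and 0.88 for xylose.
8. Add the percentages without rescaling. Complete hydrolysis should bring them close to 100.
9. Compare the two times. If glucose rises while xylose and mannose hold, as expected for HD90, use the four-hour values. Lower xylose points to degradation.

Around 6–7% may still be unaccounted for. Test for lignin and extractives before calling this undissolved cellulose, and state the gap. Four hours rests on little evidence, and how much of the benefit comes from milling is unknown, so keep the paired tubes in the plan.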